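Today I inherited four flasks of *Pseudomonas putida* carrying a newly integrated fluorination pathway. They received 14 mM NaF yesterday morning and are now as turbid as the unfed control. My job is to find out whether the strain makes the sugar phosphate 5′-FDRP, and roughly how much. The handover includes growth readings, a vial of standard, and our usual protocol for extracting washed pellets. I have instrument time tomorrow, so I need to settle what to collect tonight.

After this long in fluoride, 5′-FDRP tends to lie mostly outside the cells, despite its charge. I cannot take turbidity as proof of sound membranes, since fluoride damage can hide behind normal growth. Whether the compound leaks or is exported remains unclear.

Either way, an empty pellet could make me reject a working strain. I will run the supernatant first, calibrated below one micromolar, followed by the wash and extract. Spiked duplicates will give me recoveries. Summing concentration times volume over recovery for all three will show how much each flask contains.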